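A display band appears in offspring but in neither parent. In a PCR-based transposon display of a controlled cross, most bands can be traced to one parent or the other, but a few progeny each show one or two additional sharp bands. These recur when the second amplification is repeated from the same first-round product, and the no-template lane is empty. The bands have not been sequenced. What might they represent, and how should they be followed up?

They could be new transposon insertions, but the evidence doesn't yet distinguish that from a first-round artefact. Repeating round two from the same product simply reamplifies whatever arose earlier, and an empty blank only argues against general reagent contamination.

The main alternative is early mispriming or, in a ligation-based display, partial digestion or a chimeric ligation. An inherited insertion could also have been missed in a parent through band competition or methylation of a restriction site. Stray DNA or wrong parentage is less likely, particularly if everything else fits the cross.

I'd follow up in this order:

1. Repeat the whole display from fresh extractions of those offspring and both parents, in duplicate. Bands that disappear were probably artefacts, although an insertion confined to one tissue sector can do the same.
2. Excise, reamplify and sequence the reproducible bands, working away from your setup area. Clone any that read mixed. A real junction contains the expected transposon sequence beyond the primer, through to its end, followed by flanking DNA.
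3. Design primers on both sides of the site. Test each with a transposon primer, and together for the empty allele, in parents, carriers and siblings. This is the decisive test, because it is more sensitive than the display. A solid junction product in a parent means ordinary inheritance, while a faint one suggests mosaicism or contamination.
4. If both parents are negative, sequence both junctions and look for the family's characteristic target-site duplication. Confirm parentage with a few independent markers.
5. To establish timing, test several tissues and the next generation. The same new insertion in siblings suggests parental germline mosaicism. Presence throughout one individual, with about half its progeny inheriting it, suggests an event in a gamete or very early embryo. Patchy presence indicates somatic movement.

If a band resists recovery, try the other transposon end or another enzyme. Until the junctions are confirmed, report these as candidate insertions.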